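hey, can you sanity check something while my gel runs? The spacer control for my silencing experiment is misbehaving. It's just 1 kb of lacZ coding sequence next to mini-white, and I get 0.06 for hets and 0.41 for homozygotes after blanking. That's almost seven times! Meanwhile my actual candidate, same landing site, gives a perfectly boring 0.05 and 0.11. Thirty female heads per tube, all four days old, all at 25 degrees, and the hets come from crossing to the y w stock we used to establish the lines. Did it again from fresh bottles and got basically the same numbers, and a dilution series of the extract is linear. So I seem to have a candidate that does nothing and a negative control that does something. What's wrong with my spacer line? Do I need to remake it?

Don't remake it, your spacer is probably fine. Two mini-white copies can give well over twice the pigment at some sites, whether through pairing or pigment rising nonlinearly with expression. If sevenfold is your baseline, your candidate is silencing: hets match, but its homozygotes have only 27% of the control's pigment. Its pairing-sensitive silencing score is (0.05/0.11)/(0.06/0.41), or about 3, where 1 means none.

1. Measure empty mini-white at that site, in the same orientation. Around sevenfold clears the spacer. Around twofold implicates that line, so check the insert by PCR and try an independent transformant before switching spacers.

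2. Cross both lines into a Pc or Pcl mutant background. Candidate homozygotes should darken much more than their hets or the spacer flies.

Your het readings are low enough for blanking errors to shift the ratios, so blank against y w head extract if you aren't already.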